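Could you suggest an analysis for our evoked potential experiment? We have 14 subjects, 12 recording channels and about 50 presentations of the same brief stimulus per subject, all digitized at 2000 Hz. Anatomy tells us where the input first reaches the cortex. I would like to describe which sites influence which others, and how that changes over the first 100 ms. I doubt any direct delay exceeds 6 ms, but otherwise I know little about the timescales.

Fit every trial on its own, and average only after computing connectivity. Use the General Linear Kalman Filter, which tracks autoregressive coefficients through time. It can also fit all trials jointly, and adapts faster that way, but at your sampling rate with ordinary settings it can overfit and bury the real driver among false connections.

1. Keep the full 2000 Hz. Your 50 trials should suffice, as returns tend to diminish beyond roughly 20.

2. Multiply the longest delay by the sampling rate to get the order: 0.006 × 2000 = 12. If information criteria disagree, lean slightly higher.

3. Start both adaptation constants, for noise covariance and coefficient drift, between 0.02 and 0.05. Run the filter through each epoch.

4. From the lag-r coefficient matrices A_r(t), form A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/Fs), with Fs = 2000. The squared partial directed coherence from j to k is |A_kj|² / Σ_m |A_km|². Average it over trials and your frequency band.

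5. Test the network, since small residuals can accompany wrong connections. At the input site's peak, subtract the runner-up's summed outflow from its own. Bootstrap that difference across subjects and require a 95% interval above zero.

6. Compare expected targets with equally distant control electrodes. Check peak latency against physiology, allowing for some lag from single-trial fitting.

7. Repeat with nearby orders and constants. These values have been tested only narrowly, so treat them as starting points.

If you later establish the timescales and need sharper timing, joint fitting becomes an option. Downsample with antialiasing to 500 Hz, cut the order to three, and try constants of 0.02–0.05, remembering that very brief interactions may be lost. Joint fitting at the full rate with constants near 0.001 is less well tested and gives up the speed advantage.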